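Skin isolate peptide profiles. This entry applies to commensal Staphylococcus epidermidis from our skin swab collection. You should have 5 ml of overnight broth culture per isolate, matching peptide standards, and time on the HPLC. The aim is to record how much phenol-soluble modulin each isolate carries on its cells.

1. Pellet the cells and leave them unbroken. In S. aureus, lysis before CHAPS extraction reduces recovery, perhaps because freed proteins or lipids capture peptide.
2. Vortex for 10 minutes in 300 µl of 2% CHAPS to release surface peptide.
3. Spin at about 20,000g for 5 minutes to remove cells, and analyze the liquid.
4. Record the value as surface peptide. Never enter a cleared lysate as "total", since it may contain less.
5. Compare washed and lysed portions of your first pellet, because the effect is unverified in this species.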